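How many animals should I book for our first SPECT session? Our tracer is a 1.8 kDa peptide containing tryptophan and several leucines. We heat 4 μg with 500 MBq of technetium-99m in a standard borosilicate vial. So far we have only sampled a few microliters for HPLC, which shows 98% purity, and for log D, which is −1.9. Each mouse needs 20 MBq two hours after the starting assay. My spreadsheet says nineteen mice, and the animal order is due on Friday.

**Best answer:** You have only 4 μg of a peptide with hydrophobic side chains in untreated glass. The wall could keep over 80% of it. A negative log D does not exclude sticky patches, and HPLC sees only what remains dissolved.

Usable activity is starting activity × recovery × purity × decay factor. At 20% recovery, 500 × 0.20 × 0.98 × 0.79 gives 77 MBq, so budget for three mice at most until you have measured it.

Before ordering, label 4, 15 and 30 μg in silanized vials, alongside your present preparation, with the usual volume and heating. Assay each withdrawn solution and emptied vial. Recovery is decay-corrected withdrawn activity divided by starting activity. Expect improvement, but its size is poorly established, so confirm your choice at full scale and book from that figure.

Extra peptide need not spoil the images. Using 15 μg gives 8.3 nmol, or 60 GBq/μmol at 500 MBq. Tumor uptake can peak at intermediate molar activity, so find your tracer's range with a pilot biodistribution and adjust the activity to match.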